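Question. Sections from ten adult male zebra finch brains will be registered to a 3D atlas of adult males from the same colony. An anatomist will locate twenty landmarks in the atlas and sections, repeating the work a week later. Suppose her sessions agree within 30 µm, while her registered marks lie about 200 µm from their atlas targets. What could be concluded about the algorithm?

Model answer. An unsuitable atlas would be the usual suspect, but this one matches the birds in age, sex and colony.

The difficulty is that two processes can move the same number. Converting all of it into an amount of one exaggerates that one. Chemists meet this when they infer hydrogen bonding from the loss of an infrared band: in certain light-oxidised amides, radicals deplete the band too, probably by associating with neutral molecules, and bonding is overestimated.

Here both misregistration and mistaken marking lengthen the distance. Calling it a 200 µm algorithm error could condemn an accurate method. Agreement between sessions shows only that the anatomist is consistent, since she may pick the same wrong spot each time.

We can therefore conclude only that combined error is about 200 µm. Limited evidence from mouse hindbrain puts expert error at several times the algorithm's, which justifies a check in finches. Make artificial sections from the atlas, with recorded rotations, shifts and warps. Have her mark them blind and the algorithm register them unchanged. Report each one's departure from the truth alongside their combined error. If hers alone approaches 200 µm, the real evaluation has probably reached her limit and cannot resolve the algorithm's accuracy.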